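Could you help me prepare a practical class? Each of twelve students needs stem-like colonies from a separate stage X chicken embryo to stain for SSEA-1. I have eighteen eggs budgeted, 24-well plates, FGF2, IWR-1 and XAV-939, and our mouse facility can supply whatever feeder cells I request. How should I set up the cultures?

Your request leaves a living ingredient specified only by category. Cells within one category can support a culture very differently, and the customary choice for one species may fail another.

A mouse facility will probably send primary embryonic fibroblasts. Chicken blastoderm mostly differentiates on those in your medium, so you might have colonies for just two students.

Ask for STO cells by name, since they support colonies from most embryos, for reasons still unknown. Treat them with 10 µg/mL mitomycin C for two hours, wash, and freeze. Thaw onto 0.1% gelatin a day ahead, then seed one dissociated area pellucida per well with both inhibitors and 4 ng/mL FGF2. Change the medium daily and rehearse once with spare eggs. These cultures survive only several passages, so start them about three days before the class.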